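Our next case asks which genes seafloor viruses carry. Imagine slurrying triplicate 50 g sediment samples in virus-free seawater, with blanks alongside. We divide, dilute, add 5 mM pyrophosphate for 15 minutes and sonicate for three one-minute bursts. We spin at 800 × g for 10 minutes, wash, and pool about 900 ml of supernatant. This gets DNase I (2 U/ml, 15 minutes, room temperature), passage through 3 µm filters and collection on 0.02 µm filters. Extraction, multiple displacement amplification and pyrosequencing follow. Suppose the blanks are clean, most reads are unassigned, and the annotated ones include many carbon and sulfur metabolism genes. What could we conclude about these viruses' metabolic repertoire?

Your sequencer will read any amplifiable DNA on the 0.02 µm filter, so consider what lands there besides viruses. Pyrophosphate and sonication release cells as well as virions. Most sediment bacteria and archaea are roughly a micrometre or smaller, so they largely stay suspended at 800 × g and pass a 3 µm filter. DNase reduces free DNA but cannot reach genomes inside intact cells.

That carryover could easily dominate. Taking rough genome sizes of 3 Mb per cell and 50 kb per virus, one cell per ten virions gives six times more cellular than viral DNA. Multiple displacement amplification may favour small circular viral genomes, but it distorts abundance without removing cellular templates.

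If these viruses carried no metabolic genes at all, you could see exactly your result. Sediment microbes would supply the carbon and sulfur genes, short reads from poorly characterised organisms would often go unassigned, and the blanks would stay clean because the cells came with the sediment.

So you can't yet conclude anything about the viruses' metabolic repertoire, and the likeliest source of those genes is cells. I would add 0.2 µm filtration before DNase, accepting the loss of some large viruses, and ideally a density gradient. Then check the fraction by microscopy and 16S qPCR before amplification. Screen the existing reads for rRNA and single-copy cellular genes to gauge carryover, and call a metabolic gene viral only when it lies on a well-supported contig flanked by clearly viral genes.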